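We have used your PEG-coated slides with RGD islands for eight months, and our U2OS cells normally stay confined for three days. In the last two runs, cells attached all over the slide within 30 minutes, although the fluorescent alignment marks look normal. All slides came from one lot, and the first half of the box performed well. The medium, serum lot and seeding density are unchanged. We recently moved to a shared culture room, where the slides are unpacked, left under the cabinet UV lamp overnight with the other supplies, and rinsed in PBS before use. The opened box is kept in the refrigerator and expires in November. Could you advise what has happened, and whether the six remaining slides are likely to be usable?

The most likely cause is the overnight UV exposure. Germicidal UV, and any ozone it produces, oxidises the PEG layer, allowing serum proteins and cells to attach everywhere. This fits both the timing and the earlier good performance of the lot. The alignment marks can look normal because they do not report on the condition of the PEG.

The six remaining slides are probably usable, provided they have stayed in the box and have not been under the lamp. Any that were exposed should be discarded, as the coating cannot be restored by rinsing.

To confirm, unpack one slide immediately before use, with the UV off, rinse it in sterile PBS and seed as usual. Cells should be restricted to the islands within a few hours, and should remain so for your usual three days. Please run the cabinet's UV cycle before bringing the slides in, and let the other users know.

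If that slide also fails, the next possibility is deterioration from moisture or air in the opened box. In that case, please send us the lot number and images so that we can investigate, and use an unopened box for important experiments. Meanwhile, store the slides sealed with desiccant and protected from light, and let them reach room temperature before opening to prevent condensation.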